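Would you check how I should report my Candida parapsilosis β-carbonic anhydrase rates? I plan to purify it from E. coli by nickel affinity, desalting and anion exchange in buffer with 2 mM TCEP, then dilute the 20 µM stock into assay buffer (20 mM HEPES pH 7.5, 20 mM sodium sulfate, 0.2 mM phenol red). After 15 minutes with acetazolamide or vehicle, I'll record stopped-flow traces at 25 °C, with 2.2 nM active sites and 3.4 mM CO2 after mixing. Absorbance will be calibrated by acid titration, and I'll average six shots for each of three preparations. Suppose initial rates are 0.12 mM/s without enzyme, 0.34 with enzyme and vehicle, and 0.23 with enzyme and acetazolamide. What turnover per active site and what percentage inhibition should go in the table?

The TCEP catches my eye first, because a β-carbonic anhydrase holds its zinc with two cysteines and a histidine, so I'd want to know how much reductant reaches the assay. Going from 20 µM to 2.2 nM is roughly a 9,000-fold dilution, which leaves about 0.22 µM TCEP, or twice that before an equal-volume mix. TCEP binds zinc only weakly, so it is a poor competitor for that site even in the stock, where it mainly keeps cysteines reduced. The carryover is also negligible against 20 mM HEPES and is the same with vehicle and inhibitor. It won't change your numbers.

For the rates, subtract the uncatalysed hydration first. With vehicle, the enzyme contributes 0.34 − 0.12 = 0.22 mM/s. Dividing 2.2 × 10⁻⁴ M/s by 2.2 × 10⁻⁹ M active sites gives 1.0 × 10⁵ per second. With acetazolamide, it contributes 0.23 − 0.12 = 0.11 mM/s, or 5.0 × 10⁴ per second, which is exactly half.

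So I'd enter a turnover of 1.0 × 10⁵ s⁻¹ per active site and 50% inhibition, stating the acetazolamide concentration. Label the turnover as v/[E] at 3.4 mM CO₂, pH 7.5 and 25 °C, since kcat refers to saturating substrate. Average the six shots within each preparation, then report the mean and standard deviation across the three preparations.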